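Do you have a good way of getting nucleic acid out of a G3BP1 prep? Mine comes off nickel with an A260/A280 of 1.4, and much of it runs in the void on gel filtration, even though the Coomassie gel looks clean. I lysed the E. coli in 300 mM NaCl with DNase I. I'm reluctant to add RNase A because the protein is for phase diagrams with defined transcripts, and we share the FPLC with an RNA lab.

High salt followed by a heparin column is my first choice, and it needs no RNase. You most likely have bacterial RNA, which survives DNase I, is invisible to Coomassie and holds G3BP1 in large complexes.

Lyse in 1 M NaCl, then wash the nickel resin slowly with 20 column volumes containing 1 to 1.5 M NaCl, until A260 reaches baseline. Elute, dilute to about 100 mM NaCl just before loading onto heparin at pH 7.5, and run a gradient to 1 M. If dilution turns it cloudy, try 150 mM. Finish with gel filtration in 300 to 500 mM NaCl. Check fractions individually and pool those with an A260/A280 near 0.6. G3BP1 is an extended dimer, so expect it to elute early for its mass.

You can probably rescue this prep by removing the imidazole, rebinding to nickel and washing the same way. Anything still in the void with a low ratio is probably aggregated protein.

If RNA persists, add neutralised polyethyleneimine dropwise to about 0.1% in cleared lysate at 1 M NaCl, testing a small portion first. Spin out the nucleic acid, then precipitate the protein with ammonium sulfate and wash the pellet, since leftover polymer would distort your phase diagrams. I'd skip Benzonase, which also digests RNA.

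Before using the protein, incubate some with your transcript and check on a denaturing gel that the RNA stays intact.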